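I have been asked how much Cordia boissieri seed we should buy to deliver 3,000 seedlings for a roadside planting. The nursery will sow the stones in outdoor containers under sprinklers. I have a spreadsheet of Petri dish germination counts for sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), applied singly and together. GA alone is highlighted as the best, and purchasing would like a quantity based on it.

The order is 3,000 divided by live seedlings per seed sown outdoors, and this spreadsheet doesn't give me that denominator. It may not even identify the right treatment. With these stones, GA alone can lead in dishes yet do no better than untreated seed in soil, leaving us with a small fraction of the plants we promised. Perhaps sprinklers wash the hormone away before it crosses an intact endocarp, though that explanation is untested.

I'll take doses from the dishes and read each combination separately, since acid can help with IBA, hurt without it, and average out to nothing.

Before committing to a quantity, I need six groups in the nursery's own containers, soil and watering: untreated, acid, GA, IBA, acid plus GA, and all three. About 70 seeds apiece should expose large differences. The full combination goes in however poor it looked indoors.

For that group, I'll use 95% sulfuric acid for 120 minutes, working in the hood with acid protection, then neutralize, wash and dry. Acid comes first because it would degrade the hormones. Next comes 100 mg/L GA for 24 hours, followed by draining and drying. The 3% IBA powder goes on last, where no soak can remove it.

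Emergence takes about a month on average, so I'll count for at least two. I'll compare live seedlings per seed sown with a binomial model, adding a treatment-by-setting interaction when I bring in the dish counts. If nothing comes up, I'll check viability before blaming a treatment. The best container proportion then sets the order, with its lower confidence limit providing a margin.

If sowing can't wait, I'll use all three steps, keep small comparison groups, and call the quantity provisional. Support for that recipe comes from a single site and doesn't separate the contributions of acid and IBA, so our own groups will be the check.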